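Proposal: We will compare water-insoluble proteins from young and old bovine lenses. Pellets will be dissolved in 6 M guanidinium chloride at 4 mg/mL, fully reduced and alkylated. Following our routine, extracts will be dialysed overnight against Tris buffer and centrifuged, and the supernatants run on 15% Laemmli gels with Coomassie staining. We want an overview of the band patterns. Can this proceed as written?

Review: Disulfides re-forming overnight would be the familiar objection, but alkylation prevents that.

My concern is that you remove the very ingredient keeping the sample dissolved, just to accommodate the analysis. An interfering ingredient can sometimes be tolerated even when it produces a visible solid, whereas removing it may change what is left to analyse.

Dialysis avoids precipitation of dodecyl sulfate by guanidinium, but these proteins were selected for being insoluble in water. Many are likely to aggregate and be spun away, so your gel would underrepresent the material of interest.

The dialysis may be unnecessary. Insoluble nuclear proteins give resolved, stainable lanes when loaded from about 3 M guanidinium, probably because enough enter the gel while the precipitate stays in the wells. For lens proteins this is a reasonable expectation that needs checking.

Dilute all extracts with an equal volume of water, add one part 5× Laemmli buffer to four parts sample, boil and load promptly. Keep the voltage at 80 V until the wells show precipitate and the dye has passed into the stacking gel. Switch off, flush each well, exchange the running buffer in the gel compartment and finish the run. On the pilot gel, include a known mixture with and without guanidinium, well separated. Adopt direct loading if its bands agree and the lens lanes are even and distinct.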